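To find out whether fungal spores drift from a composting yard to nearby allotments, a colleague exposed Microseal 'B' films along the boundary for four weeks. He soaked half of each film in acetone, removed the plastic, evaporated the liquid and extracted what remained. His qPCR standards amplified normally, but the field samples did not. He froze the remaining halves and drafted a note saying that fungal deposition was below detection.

**Review**

These negatives cannot support the note. Extracting a dried acetone wash can lose all the signal even when spores are plentiful, and neither ethanol nor a longer soak is a dependable fix. The standards bypassed extraction, so they show only that the PCR worked.

He should bead-beat the saved film directly. Its adhesive remains intact under beating, a necessary condition for yields comparable to those from a spore suspension.

Each 3 × 1 cm portion should be gently doubled over, touching only at its edges, and placed in a PowerSoil Pro bead tube containing 800 µL of lysis buffer. It needs two rounds at 4.5 m/s, each comprising three 45-second runs separated by 15 seconds and followed by cooling on ice. He can then finish purification and collect about 36 µL.

Because this procedure has had only modest validation, he should include known spore doses dried overnight on film, identical doses without film, and film and reagent blanks. A field negative becomes informative once the paired doses give similar copy numbers and he knows the smallest dose he can consistently detect.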